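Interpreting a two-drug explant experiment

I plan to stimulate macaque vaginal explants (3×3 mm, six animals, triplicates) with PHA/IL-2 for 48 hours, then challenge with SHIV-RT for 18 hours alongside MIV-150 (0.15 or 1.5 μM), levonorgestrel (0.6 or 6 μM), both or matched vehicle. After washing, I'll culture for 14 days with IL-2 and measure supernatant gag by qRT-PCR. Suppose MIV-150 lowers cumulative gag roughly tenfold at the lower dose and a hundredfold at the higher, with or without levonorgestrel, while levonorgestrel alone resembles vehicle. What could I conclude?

Lower gag could reflect fewer living target cells, so toxicity has to be weighed against inhibition. MIV-150 inhibits the HIV-1 reverse transcriptase carried by SHIV-RT at around nanomolar concentrations in cell culture. The doses of 150 and 1,500 nM exceed that by roughly a hundredfold and a thousandfold, leaving ample room for tissue binding and incomplete penetration. Cytotoxicity for this kind of inhibitor generally requires tens of micromolar or more. To mimic the result, an 18-hour exposure well below that range would have to disable something like 90% or 99% of virus-producing capacity, which is implausible. Levonorgestrel alone resembles vehicle and adds no suppression in combination, arguing against substantial toxicity from it too.

A second concern is a measurement floor, since qRT-PCR also detects leftover inoculum. Such a floor could make the groups with and without levonorgestrel look falsely alike. However, the higher MIV-150 dose lowers gag to about 1% of vehicle, so shared background can be no more than about that. The lower-dose signal, at 10%, sits well above it, leaving room to see either lost or improved protection. Residual input could only make the higher dose look less effective than it is.

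Finally, washing may leave some lipophilic drug in the tissue. Retaining just 1% of the higher dose would give roughly 15 nM, potentially still active. Protection may therefore include continued suppression after challenge, which affects its timing but remains antiviral activity.

The supported conclusion is that MIV-150 inhibits SHIV-RT infection dose-dependently in these explants, by about 90% and 99% in cumulative output, and that levonorgestrel at 0.6 or 6 μM neither detectably alters infection nor compromises that activity. This supports the drugs' compatibility during short exposure in activated tissue. It does not establish complete protection or address the effects of prolonged progestin exposure in an animal.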